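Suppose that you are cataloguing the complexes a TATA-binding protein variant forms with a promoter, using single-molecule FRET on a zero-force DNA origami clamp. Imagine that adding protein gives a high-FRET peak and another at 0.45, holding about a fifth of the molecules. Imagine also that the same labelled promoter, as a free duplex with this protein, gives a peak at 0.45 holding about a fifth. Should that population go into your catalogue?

Some of you will hesitate at that number, and you have a reason. Put human TATA-binding protein on origami force clamps and you get extra density at roughly 0.4 to 0.5, which is missing when the protein meets the promoter as a free duplex. When a middle population behaves like that, and keeps its size across origami conditions, we can reasonably fit it as a nuisance with a fixed area and decline to call it a bending state.

Now look at what the duplex does in our example. It gives the same peak, in the same place, with the same share of molecules. There is no origami in that tube, so the population cannot need the carrier. Nor is there any surplus on the clamp left to explain. Position alone is never grounds for throwing a peak away, and freezing this one's area could hide a real response to force later on.

So proceed as you normally would. Fit the three populations with their areas free, and enter the middle one as a candidate protein–DNA state.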